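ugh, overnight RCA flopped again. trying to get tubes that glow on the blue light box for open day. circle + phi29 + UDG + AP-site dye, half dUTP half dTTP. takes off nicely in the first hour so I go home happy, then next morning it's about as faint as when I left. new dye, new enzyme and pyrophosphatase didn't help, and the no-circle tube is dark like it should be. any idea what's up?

My best bet is too much dUTP for an overnight run. High fractions take off fastest, but around 1% can end up brighter by morning. The likely reason, though unproven, is that crowded dyes quench each other and loosen the duplex they glow best in. Fresh reagents wouldn't fix that.

I'd work through these in order:

1. Cut the dUTP. Try 0, 0.5, 1, 2 and 10% alongside your 50%, keeping dUTP plus dTTP constant. Judge them in the morning against the 0% tube, since the winner may look faint when you leave. If 0.5% wins, go lower.
2. The nucleotides may be running out. A fast start can drain a small pool, after which phi29 begins chewing back its product. Use 0.5 to 1 mM each, counting dUTP and dTTP together, with about 10 mM magnesium.
3. The dye may be the limit. If it's all bound within an hour, extra DNA won't look any brighter, so try two and four times as much, with matching no-circle tubes. Check that it excites well near 470 nm too, or even a good reaction will look faint on that box.
4. Separate the steps, in case abasic sites are stalling synthesis. Amplify overnight at 30°C without UDG or dye, then heat at 65°C for ten minutes. Cool, add the dye and about 1 to 2 units of UDG per 20 µL, and allow 30 to 60 minutes at 37°C.

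You can tell these apart in one night. Run the dUTP series beside a two-step tube and a current mix with extra nucleotides, saving a little of each at one hour and in the morning for a general DNA stain. If a low-dUTP tube glows well, use that. If only the two-step tube keeps making DNA, having UDG or dye present is the problem. If extra nucleotides rescue it, you were running out. If DNA keeps rising in the current mix while the glow stays flat, look to dye crowding or supply.

For open day, the dependable fallback is ordinary RCA with all dTTP and SYBR Gold added afterward, which glows well under blue light. Make the DNA a few days ahead, heat-inactivate and refrigerate it, then stain that morning. An orange filter and a cardboard hood make a big difference in a bright room.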